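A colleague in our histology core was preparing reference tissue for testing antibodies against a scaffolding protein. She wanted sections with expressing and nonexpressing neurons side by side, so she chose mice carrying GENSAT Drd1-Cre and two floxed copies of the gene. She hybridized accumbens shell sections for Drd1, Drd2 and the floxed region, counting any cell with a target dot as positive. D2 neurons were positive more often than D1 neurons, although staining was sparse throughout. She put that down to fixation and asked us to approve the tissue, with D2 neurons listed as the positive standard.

The tissue cannot be approved yet, because nothing shows that its D2 neurons are normal. This driver can remove a floxed gene's mRNA from most shell D2 neurons along with the D1 neurons. A difference between the two types can survive heavy loss in both, and a good antibody might then be rejected for failing to stain the supposed positive standard.

She should repeat the run as follows.

1. Process Cre-negative littermates alongside the conditional mice, adding germline-null tissue if it can be obtained. Label Drd1 and Drd2 throughout. The Cre-negative D2 neurons define normal D2 expression.

2. Look up the probe's exact boundaries. A probe for a short deletion may reach into retained exons and bind a truncated transcript, which RT-PCR across the deletion can reveal. Under a one-dot rule, roughly a fifth of null cells can score positive.

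3. Set intensity and dot-count cutoffs on the Cre-negative and null sections, then score with genotypes hidden.

4. Convert each cell type's positive fractions to retention, using (conditional − null) / (Cre-negative − null). Her purpose requires a value near zero for D1 and near one for D2. Without a null she can still detect D2 loss, but cannot say how much of the remaining signal is background.

5. If both types are depleted, withdraw the tissue as a side-by-side standard and tell anyone using the mice that their phenotypes cannot be assigned to D1 cells alone. A Drd2-Cre cross or an adult-onset deletion may serve, once it passes the same checks.

The evidence for this problem comes from one gene in one region, so her allele may prove selective. Early Cre expression could explain such loss, since recombination is permanent, but so could indirect downregulation. These counts also concern only mRNA, and protein loss needs its own confirmation.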